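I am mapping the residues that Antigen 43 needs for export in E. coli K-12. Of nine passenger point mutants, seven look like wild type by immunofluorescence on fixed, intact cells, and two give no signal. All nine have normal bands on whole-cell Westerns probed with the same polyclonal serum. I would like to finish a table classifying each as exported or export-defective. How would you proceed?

Most people would first mark the two dark mutants as export-defective, trusting a polyclonal to see anything on the surface. But a Western presents denatured protein, whereas staining may depend on a few epitopes accessible in the folded, fixed passenger. One substitution can abolish that staining while export and function continue.

Score the seven as exported. Enter the other two as "not detected by this antibody" and test them in the same host strain.

1. Start with shaving, which bypasses those epitopes. Treat intact, unfixed cells at 10^9 cells/mL with 20 µg/mL proteinase K at 37°C. Pick a time that removes wild-type passenger but spares a protease-sensitive periplasmic protein. Stop digestion and blot beside untreated cells with your serum.
2. Put a triple FLAG tag near the passenger's C terminus, away from the substitutions, in wild type and both mutants. Confirm unchanged expression, then co-stain for tag and passenger alongside untagged and export-defective controls. Tag signal alone indicates surface protein with hidden epitopes.
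3. If your wild type sheds passenger, blot filtered, precipitated supernatant. Correctly cleaved passenger without lysis supports export. If it normally stays attached, an empty supernatant means nothing.

Exposure in any test, preferably two, earns the label "exported". Reserve "export-defective" for expressed protein that resists shaving and shows neither surface tag nor release. Check that it is digested after permeabilization, since an altered fold can resist protease. Leave conflicts unresolved.

For an exported but dark mutant, compare limited proteolysis time courses with wild type on tag blots. Different fragments support a changed conformation. Run any shed passenger on native gels with and without 10 mM DTT. Differences that survive release implicate the protein itself rather than lipopolysaccharide masking.

The conformational explanation is inferred from thin evidence, and how often this happens is unknown, so either mutant could still have a real export defect.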